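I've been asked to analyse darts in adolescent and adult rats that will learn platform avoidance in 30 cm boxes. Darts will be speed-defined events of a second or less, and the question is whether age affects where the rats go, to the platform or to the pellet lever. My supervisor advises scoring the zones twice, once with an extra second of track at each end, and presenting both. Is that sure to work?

If I skip it, I could announce a large age difference in platform-only darts that would be undetectable with slightly more track. Group differences in this task can do exactly that, and others can surface only in the wider view. One scoring would give me no warning.

So yes, it will work for showing whether my conclusions depend on that extra second, since I'll be comparing the two directly. It won't tell me which scoring is more accurate or why they disagree. A dart that gains the lever zone might belong to a crossing, or might just follow an unrelated lever visit.

I'll assign platform, lever, both or neither from onset to offset, then assign them afresh from onset minus 1 s to offset plus 1 s. The age comparison gets run identically on each set. Anything I want to call a crossing must show up on video as one uninterrupted movement between the goals. Both results will go in the report, with a sentence identifying what held and what changed.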